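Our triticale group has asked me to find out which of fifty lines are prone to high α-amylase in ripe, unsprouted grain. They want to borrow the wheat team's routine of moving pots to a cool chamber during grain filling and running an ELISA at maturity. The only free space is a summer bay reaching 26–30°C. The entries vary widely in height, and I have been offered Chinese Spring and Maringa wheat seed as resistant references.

The choice of negatives matters most. These two tall wheats resist late-maturity α-amylase through altered LMA-1 on 7B, and they were classified without a shock. Cooled after warm growth, they can produce the enzyme themselves, so a limit drawn from them could clear susceptible triticales. Splitting the limit by height would just load that error onto the tall entries.

That knowledge comes from wheat, and even there labs disagree. I can't assume it transfers, so I need to test it in our bay.

1. I'll obtain Hartog and Janz, which usually remain low after cooling, and pilot some triticales to find at least two that do likewise. Markers and transcript levels won't pick these out. The pilot must also show that the ELISA works on triticale and whether the species share a background reading.
2. I'll raise every control in replicated cooled and uncooled sets, including susceptible tall and semi-dwarf lines. Cooled controls will travel with the entries, and I'll log the real temperature drop. Wheat's summer timing, about 28 days after anthesis, is my starting point.
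3. Chinese Spring and Maringa will show baseline when uncooled and induction strength when cooled. They stay out of the limit.
4. I'll accept a run only if my negatives barely move with cooling and the cooled susceptibles are clearly higher. Anything else means a repeat.
5. Each run's limit will be the mean log optical density of the verified, cooled negatives plus three standard deviations, using the triticale negatives if backgrounds differ. This rule needs validating here.
6. Tall entries just over the limit get another test, because semi-dwarf negatives may be demanding.
7. Since warmth plus shock can amplify expression and shuffle rankings, summer-only failures get an unshocked run at 22–23°C days and 15°C nights before anyone drops them.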